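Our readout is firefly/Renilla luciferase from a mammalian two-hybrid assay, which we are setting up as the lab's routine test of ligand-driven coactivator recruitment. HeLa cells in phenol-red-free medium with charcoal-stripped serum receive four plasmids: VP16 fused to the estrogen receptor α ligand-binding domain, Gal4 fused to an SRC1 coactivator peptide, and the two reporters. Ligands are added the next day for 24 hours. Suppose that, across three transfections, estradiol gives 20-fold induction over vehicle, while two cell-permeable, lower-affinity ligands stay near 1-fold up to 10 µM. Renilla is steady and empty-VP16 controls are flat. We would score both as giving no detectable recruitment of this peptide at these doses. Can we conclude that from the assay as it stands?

Let's start with the ligand going into the well. Some will bind serum proteins or plastic, and some may be metabolized over 24 hours, so the free concentration could be below 10 µM. That would matter if you were quoting an affinity, or saying these compounds can never recruit SRC1. But they enter cells, and your claim is about the doses applied in this assay, so it survives those losses.

Next the ligand meets the receptor. Could leftover estrogen already be filling the pocket and hiding a response? You have stripped serum and no phenol red, and a 20-fold estradiol induction shows there is plenty of room to rise. It also shows that both fusions are made, reach the nucleus and can interact. Your ligands might bind too little receptor, hold it in a shape that rejects the peptide, or promote its degradation. Those are different mechanisms, but each leaves no detectable complex, and you aren't claiming to distinguish them.

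Then any complex has to become light, which is where real recruitment could disappear. Toxicity or a general block on expression should pull Renilla down, and it is steady. Renilla wouldn't reveal a selective firefly inhibitor, though, and some small aromatic estrogens do inhibit that enzyme. Could that be cancelling an induction? It would have to offset recruitment almost exactly across the doses, for both compounds, after dilution into the assay reagent. It should also lower basal firefly signal in the empty-VP16 controls, where there is no recruitment to offset it, and those are flat. Together, those points make masking implausible.

What remains is an interaction too weak to register, or a preference for another coactivator motif, and your wording already allows for both.

So yes, with those results across three transfections, you can use the assay as it stands and score both ligands as giving no detectable recruitment of this SRC1 peptide at doses up to 10 µM.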